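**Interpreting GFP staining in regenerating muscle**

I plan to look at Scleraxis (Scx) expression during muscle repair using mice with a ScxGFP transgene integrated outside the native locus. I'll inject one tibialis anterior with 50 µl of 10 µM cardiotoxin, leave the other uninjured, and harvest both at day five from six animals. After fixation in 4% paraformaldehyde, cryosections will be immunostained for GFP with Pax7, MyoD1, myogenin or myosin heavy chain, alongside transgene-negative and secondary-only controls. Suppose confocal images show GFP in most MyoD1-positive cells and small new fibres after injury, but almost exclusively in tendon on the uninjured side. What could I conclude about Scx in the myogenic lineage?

Let's start with what the antibody sees: GFP protein, made at some point from the transgene. Injured muscle autofluoresces and binds anti-mouse secondaries, but injured transgene-negative sections and our secondary-only controls would expose that.

Now suppose myogenic cells never expressed Scx. We would expect green tendon and some interstitial cells, with dark myoblasts. To get our picture instead, the insertion site would have to switch the transgene on in most activated myoblasts while leaving resting muscle dark and tendon correctly labelled. An injury-responsive neighbouring enhancer could do that, and the uninjured leg cannot exclude it, but it requires a particular coincidence. Activation of the transgene's own Scx regulatory sequences is the simpler explanation.

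Timing matters more. GFP persists for roughly a day or longer, and myoblasts carry it with them when they fuse, so green fibres need not still be transcribing Scx.

We can therefore conclude that ScxGFP is induced in the myogenic lineage after injury, most likely reflecting Scx expression in activated satellite cells and their progeny. In situ hybridisation for Scx alongside Myod1 would confirm the native transcript and show whether new fibres retain it. Whether repair needs Scx is a separate question for a conditional deletion.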